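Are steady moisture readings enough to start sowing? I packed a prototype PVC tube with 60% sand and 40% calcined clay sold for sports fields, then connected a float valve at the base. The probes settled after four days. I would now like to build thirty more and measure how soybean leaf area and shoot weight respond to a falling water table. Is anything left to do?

Yes, two things remain. First, put an open-bottomed polyethylene sleeve in every tube before packing it. People skip sleeves when they aren't extracting roots, but soybeans without them can end up stunted with shallow roots, even when well watered. Nobody knows why, and the evidence is narrow, so use replicated sleeved and unsleeved tubes to compare shoot weight and rooting depth if you hope to go without.

Second, grow soybeans all the way to maturity in that particular clay. Probes confirm wicking, but cannot reveal whether a product will spot leaves or kill plants.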